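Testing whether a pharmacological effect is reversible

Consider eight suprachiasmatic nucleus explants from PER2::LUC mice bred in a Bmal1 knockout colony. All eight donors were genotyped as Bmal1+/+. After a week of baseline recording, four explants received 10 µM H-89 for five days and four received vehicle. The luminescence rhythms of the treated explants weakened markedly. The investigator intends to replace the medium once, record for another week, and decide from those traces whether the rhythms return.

A single medium change can mislead when the tissue lacks Bmal1. Such explants rely on intercellular coupling for their irregular rhythms, and after days in H-89 or MDL-12,330A they usually stay arrhythmic until a second change. Limited evidence supports this pattern and its mechanism is unknown, but it justifies another transfer, three to seven days after the first, in experiments on those mutants.

Here every donor is Bmal1+/+. The explants have intact cellular clocks, and wild-type tissue resumes cycling promptly when H-89 is removed. The investigator's plan is appropriate and can proceed with one washout.

1. Calculate the period and amplitude of each explant from its baseline week.
2. Prepare one new dish per explant, containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin.
3. Lift each membrane insert into its new dish, carrying over as little old medium as possible. Transfer the vehicle controls in the same session, because fresh medium can itself alter phase and amplitude.
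4. Seal the dishes and record at 36 °C for the planned week.
5. Subtract the slow drift from each trace and identify successive peaks. Disregard an isolated surge just after the transfer, and do not use overall brightness as a measure of rhythmicity.
6. Compare the peak-to-peak intervals with the same explant's baseline. Wild-type intervals should lie near 24 hours, varying by about an hour. Compare amplitude with that of the vehicle controls, which have spent equally long in culture.
7. Report how many explants recovered, together with their periods and amplitudes before and after treatment.

If sustained oscillations return at about their former period, the investigator may conclude that the suppression was reversible and end the experiment. An explant that remains flat warrants the ordinary checks of tissue health, dish sealing and luciferin supply. There is no reason to schedule an additional washout for this group.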